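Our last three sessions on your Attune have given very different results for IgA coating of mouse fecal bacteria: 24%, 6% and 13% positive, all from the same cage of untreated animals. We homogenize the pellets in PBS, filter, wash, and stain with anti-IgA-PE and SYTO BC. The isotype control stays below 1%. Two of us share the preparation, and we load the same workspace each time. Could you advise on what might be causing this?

My best bet is that the number of bacteria per stain varies. Pellets differ severalfold in yield, so antibody can become limiting, which the isotype won't reveal. In order of likelihood, I'd address these:

- Cell input may differ. Count a SYTO-stained dilution, stain about 5 million bacteria in 100 µL for 30 minutes on ice, and titrate the antibody at that density.
- Your preparations may recover different populations, since IgA-coated bacteria clump and are easily lost. Agree on homogenization time, filter size and spins, such as 50 g for 15 minutes to clear debris, then two washes at 8,000 g for 5 minutes in PBS with 1% BSA.
- Debris or coincident events may distort the percentage, even with the same workspace. Check your SYTO gate against unstained cells and buffer plus dye, and run at 12.5 or 25 µL/min. A further tenfold dilution should give the same percentage.
- Coating varies between cagemates and days, so sample the same mice at the same hour.

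First, overlay your existing files, looking for shifted SYTO intensity or unstable event rates. Then split one pooled homogenate, each prepare half, and stain at three cell densities. A trend with density implicates antibody supply, while a gap between you implicates handling.

Freeze spare aliquots at minus 80 and include one every session. If that reference holds steady while your samples move, the variation is probably biological.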